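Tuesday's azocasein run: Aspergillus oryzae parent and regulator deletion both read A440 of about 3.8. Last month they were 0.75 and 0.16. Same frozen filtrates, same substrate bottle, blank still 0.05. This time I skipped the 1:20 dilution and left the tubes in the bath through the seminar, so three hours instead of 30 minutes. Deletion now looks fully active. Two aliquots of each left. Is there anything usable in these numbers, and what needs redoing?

Those numbers can't compare the strains, because both reactions saturated. Twenty times the enzyme for six times as long is 120 times the exposure, enough for the deletion's residual activity to exhaust the substrate. They show only that both filtrates still contain protease, and diluting the finished reactions won't recover the difference.

Only the assay needs redoing:

1. Thaw one aliquot of each on ice, keeping the other in reserve.
2. Run triplicates at 1:20 for exactly 30 minutes at last month's temperature, with blanks given TCA before filtrate.
3. Include the parent at 1:40, which should give half the blank-corrected signal if the assay is linear.

Expect the deletion at roughly 16% of the parent, as it was last month after blank subtraction (0.11 versus 0.70).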